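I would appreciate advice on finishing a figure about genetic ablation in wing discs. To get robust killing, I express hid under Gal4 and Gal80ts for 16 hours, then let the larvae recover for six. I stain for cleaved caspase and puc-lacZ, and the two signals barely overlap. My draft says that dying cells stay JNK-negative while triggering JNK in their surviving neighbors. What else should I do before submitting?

Repeat the experiment with a shorter pulse before keeping that sentence. Your schedule could produce this pattern even if both populations activate JNK. Cells far into apoptosis become depleted of puc-lacZ, probably through the death process itself, while survivors keep it. You will still need recovery after a short pulse, because the reporter emerges hours later than active caspase.

1. Add UAS-GFP to mark the driver domain. It persists through recovery.
2. Rear the larvae at 18 °C, shift them to 30 °C for 6 h, and put them back at 18 °C for 6 h. Dissect 12 h after the first shift. This is the change that matters most, and it is worth the reduced killing.
3. Fix a second group as the pulse ends, and take larvae lacking hid through the same shifts. The first should show caspase with little reporter induction, and the second sets your baseline.
4. Stain and image all groups alike, scoring reporter, caspase and GFP separately. After recovery, expect reporter in dying as well as surviving cells.
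5. Adjust from what you see. Active caspase with baseline reporter calls for more recovery first. Extensive death with labeling confined to survivors calls for a still shorter pulse.
6. If your driver is not ptc-Gal4, sample 0, 6, 12 and 24 h of recovery to locate its best interval.
7. Check where the labeled survivors lie. Some cells survive hid expression, so those within the GFP domain could be responding to their own Hid. They do not establish a signal from neighbors.

Treat these hours as starting points. Their support is qualitative and does not separate pulse length or cooling from total elapsed time. They may also be unsuitable for a direct readout such as phospho-JNK. If the shorter schedule labels caspase-positive cells, revise the draft to say that both populations respond.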